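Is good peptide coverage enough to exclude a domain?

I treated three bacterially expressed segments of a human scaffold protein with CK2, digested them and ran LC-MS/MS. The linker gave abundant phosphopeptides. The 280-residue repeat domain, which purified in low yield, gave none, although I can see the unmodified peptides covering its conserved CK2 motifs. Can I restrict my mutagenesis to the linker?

Not yet. Coverage shows that the residues were present, but misfolding may have kept CK2 from reaching them. Express nested pieces of about 120 residues around each motif cluster, ending in loops, and repeat the reaction. These can be phosphorylated when the longer construct is not. There is little evidence on how common that is, so check before excluding anything. Drop the domain provisionally only if short, soluble pieces fail too. Otherwise, mutate its conserved sites however abundant the linker phosphopeptides are, and seek confirmation in native protein, where those residues might be buried.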